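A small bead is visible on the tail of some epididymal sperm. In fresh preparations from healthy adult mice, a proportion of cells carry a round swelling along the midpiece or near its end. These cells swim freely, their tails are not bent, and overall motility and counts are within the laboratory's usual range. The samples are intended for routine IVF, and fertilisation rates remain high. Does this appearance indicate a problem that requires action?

No, this is almost certainly the cytoplasmic droplet, a normal feature of epididymal sperm, and it needs no action. It is a small remnant of cytoplasm left from sperm formation. It starts near the neck and moves towards the end of the midpiece as the cell passes through the epididymis, and many mouse sperm still carry it in the cauda. Most lose it around ejaculation, so it is much more conspicuous in dissected samples.

With straight tails, normal motility and high fertilisation rates, you can use these preparations as usual. There is no reason to wash the droplets off or reject the males, and extra centrifugation or pipetting would only damage the sperm. The proportion visible varies with handling, and droplets are often lost in dried smears, so compare fresh preparations if you keep a record.

It would only be worth another look if you began to see one of these changes:

1. Many tails bend sharply or form hairpins at the droplet. This suggests osmotic swelling, so check the medium's osmolality against its specification and try a fresh batch.
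2. Many droplets sit right behind the head, together with poor motility. This suggests immature sperm, so check the male's age and that you are sampling only the cauda and vas deferens.
3. Large, irregular masses of cytoplasm surround the head or midpiece, particularly with misshapen heads or falling fertilisation. This points to a defect in sperm formation, so compare with another male of the same strain.

A labelled photograph in the IVF protocol will help new staff recognise the droplet and avoid scoring it as an abnormality.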